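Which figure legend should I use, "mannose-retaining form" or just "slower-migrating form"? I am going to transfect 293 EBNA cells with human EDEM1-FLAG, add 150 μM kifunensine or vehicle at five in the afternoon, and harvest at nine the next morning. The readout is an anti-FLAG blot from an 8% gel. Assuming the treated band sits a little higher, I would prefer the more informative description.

A band's mobility does not identify the modification that moved it. In the very system you describe, EDEM1 from treated cells can still run above the control once its N-glycans are gone. Calling it the mannose-retaining form could be partly right and still hide a second change.

You can choose the legend with one digest and two extra lanes. Denature both lysates, then treat a portion of each with PNGase F as the supplier directs. Load one gel in this order: undigested vehicle, digested vehicle, digested kifunensine, undigested kifunensine. Aim for similar FLAG signals in the middle lanes, since those are the ones that decide the matter. If they are offset, digest again for longer or with more enzyme.

Nobody has established what causes a persistent offset. EDEM1 loses its signal sequence slowly, and the drug may delay that further, but a modification that PNGase F cannot remove is also possible.

If the distinction matters to your paper, carbonate extraction can test for the membrane anchoring that an uncleaved signal sequence could provide. Keep microsomes in 0.1 M sodium carbonate, pH 11.5, on ice for 30 minutes. Spin them over a 0.3 M sucrose cushion for 15 minutes at 52,000 rpm in an S55A2 rotor. Blot the supernatant and pellet, with calreticulin marking soluble protein and calnexin marking membranes. Include vehicle cells, because the anchored form can predominate without the drug, and check detergent solubility separately, because aggregates can pellet too. Extraction will not identify the N-terminus. For that, try N-terminal mass spectrometry first.

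For the legend alone, the digest is enough. If the middle lanes line up, attribute the shift to N-glycans, use your preferred label and stop. If they stay apart after complete digestion, write "slower-migrating form" and state that N-glycan mannose alone does not explain it.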